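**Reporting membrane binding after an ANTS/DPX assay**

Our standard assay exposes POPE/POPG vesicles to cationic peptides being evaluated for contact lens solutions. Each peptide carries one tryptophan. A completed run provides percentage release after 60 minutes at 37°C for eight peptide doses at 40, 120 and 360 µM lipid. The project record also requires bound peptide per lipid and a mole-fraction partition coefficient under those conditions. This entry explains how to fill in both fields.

The usual approach extracts both numbers from a line of equally active dose against lipid, but this equi-activity analysis gives only apparent values. Its coefficient can exceed the tryptophan-derived one severalfold despite good linearity. How widely this holds is uncertain, so compare the two for your peptide and enter the spectral values obtained below.

1. **Reproduce the assay grid without ANTS or DPX.** Match the buffer, temperature, time and undiluted concentrations, because binding measured elsewhere may not transfer.
2. **Collect whole emission spectra, exciting at 280 nm with stirring.** Allow the full hour, because equilibration can be slow. Subtract matching vesicle blanks to remove background.
3. **Fit a peptide standard in buffer with one log-normal band.** This band, usually near 355 nm, ties amplitude to a known free concentration.
4. **Fit samples with two log-normal bands.** Vary only the free band's amplitude, since its environment matches the standard. Vary the bound band's amplitude, position and width, since its environment can change. No saturated reference is required.
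5. **Convert amplitude to concentration.** Free peptide F equals the standard concentration multiplied by the sample's free amplitude over the standard's amplitude. This avoids assuming how brightly bound peptide emits.
6. **Apply mass balance.** For total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L. The coefficient is K = x × 55.3 M/F, with F in molar units.
7. **Validate the result.** Require x between zero and P/L and a blue-shifted bound band, near 330–335 nm when buried, because without a shift the populations cannot be separated. Check your actual mixtures by dynamic light scattering, because aggregation depends on concentration.
8. **Record a table and interpolate within it.** K can vary non-monotonically with both concentrations, and lipid alone may move it roughly twofold, so a single entry would mislead.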